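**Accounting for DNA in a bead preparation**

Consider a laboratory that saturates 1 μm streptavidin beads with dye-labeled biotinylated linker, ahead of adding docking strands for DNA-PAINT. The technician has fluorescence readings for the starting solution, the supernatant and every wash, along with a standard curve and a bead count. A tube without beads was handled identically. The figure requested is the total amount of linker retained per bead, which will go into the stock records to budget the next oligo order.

The usual approach is to subtract the DNA recovered from the DNA added, and its flaw is that it counts strands whether or not an imager can reach them. That matters when the result stands for usable docking sites, as in a binding model. On linker-saturated streptavidin beads, those can be about a thousandfold fewer than nominal capacity, although the evidence comes from one product. Finding that number requires counting binding events over whole beads and inverting a kinetic simulation.

Here, however, the figure is for budgeting linker. A buried strand uses up as much stock as an exposed one, so the bulk measurement is the right one. Event counting does not measure total loading.

Convert each fluorescence reading to a concentration with the standard curve, and multiply by its volume. Subtract the amounts in the supernatant and washes from the input, then subtract the loss in the bead-free tube. Multiply the remaining moles by Avogadro's number and divide by the bead count. Record the result as total linker per bead.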